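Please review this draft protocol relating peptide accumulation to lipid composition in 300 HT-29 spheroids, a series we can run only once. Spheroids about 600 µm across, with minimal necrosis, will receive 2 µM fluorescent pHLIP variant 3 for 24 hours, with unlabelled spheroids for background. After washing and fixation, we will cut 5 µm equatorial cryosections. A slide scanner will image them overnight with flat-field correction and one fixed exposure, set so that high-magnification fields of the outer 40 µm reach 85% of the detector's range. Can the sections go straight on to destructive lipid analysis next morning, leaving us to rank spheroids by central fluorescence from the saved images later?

Your ranking will depend entirely on the saved images, so the question is whether they can fail in a way you would discover too late. Unlabelled spheroids cover autofluorescence, including that added by fixation. Flat-field correction handles uneven illumination, equatorial 5 µm sections avoid attenuation with depth, and minimal necrosis makes trapping in dead tissue a minor concern. Washing may remove some peptide and aldehyde fixation can modify amine-bearing lipids, so you are measuring retained peptide and recoverable lipid, but uniform handling should keep these broadly comparable.

The exposure is more troubling. Setting it on the outer 40 µm assumes that the rim is the brightest region, as it often is for a probe that diffuses inward. However, pHLIP also responds to its surroundings, inserting into membranes as extracellular pH falls. A 600 µm spheroid can have a distinctly acidic interior without much necrosis, while its rim sits close to the pH of the medium. Over 24 hours, a small peptide has ample opportunity to penetrate and accumulate there, so the centre could well be brighter than your calibration region.

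With the rim at 85% of the detector's range, a centre only about 18% brighter will saturate. The spheroids that accumulate the most peptide would then have nearly identical readings, flattening the relationship you want to measure. Background subtraction cannot recover clipped values, flat-field correction can disguise them, and lipid analysis will remove any chance of rescanning.

I would not send the sections straight on, because there is a real risk of irreversibly losing the top of your ranking. Set the fixed exposure from the brightest regions of several whole sections, including their centres, with generous headroom. Then check the raw central pixels across the series for saturation in the morning, and release the sections only once they pass or have been rescanned.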